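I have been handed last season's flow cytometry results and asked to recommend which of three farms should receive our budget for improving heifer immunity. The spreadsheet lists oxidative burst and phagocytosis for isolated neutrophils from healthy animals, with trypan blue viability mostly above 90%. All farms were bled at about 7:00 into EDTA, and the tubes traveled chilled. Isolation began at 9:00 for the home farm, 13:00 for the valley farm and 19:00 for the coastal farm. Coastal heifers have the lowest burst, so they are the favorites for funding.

Each of these numbers comes from cells that left a heifer, waited in a tube and only then met the assay. Neutrophils keep aging during that wait, even when chilled. By six hours I should expect marginal viability and weaker burst, and by twelve roughly a third may be apoptotic. Trypan blue would count the early apoptotic ones as alive.

Our farms waited two, six and twelve hours, so storage alone could explain the coastal result. No statistical adjustment can separate farm from delay when each farm has its own delay. I need fresh measurements before recommending anything.

1. I will plot the old results against delay to show the committee why the ranking must wait.
2. I will resample with isolation starting within three hours of the first bleed. My bleeding window is 180 minutes minus packing, travel, handover and a margin. An hour's drive and forty minutes for the rest would leave eighty minutes.
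3. I will hire a courier where that fits, split large groups into batches, and isolate and assay on site where it does not. Switching to acid citrate dextrose would buy no time.
4. I will match delays across farms and record them per tube, because phagocytosis can change even inside the window. Sampling time relative to feeding will stay constant.
5. I will identify neutrophils with a granulocyte marker, exclude only debris, and stain with annexin V and propidium iodide. Viability will be double-negative neutrophils divided by all neutrophils.
6. I will fix and report the medium's glucose concentration, since glucose can raise burst.
7. The evidence behind three hours is limited, so beforehand I will process paired tubes immediately and at the longest planned delay, counting how many preparations reach 80% viability.

I will base the funding recommendation on the new results, after plotting those against delay too.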